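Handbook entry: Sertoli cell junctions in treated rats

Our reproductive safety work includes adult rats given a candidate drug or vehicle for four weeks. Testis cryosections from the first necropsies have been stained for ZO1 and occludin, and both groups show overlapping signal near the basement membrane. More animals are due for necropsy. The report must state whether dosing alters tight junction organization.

The usual approach is to accept basal overlap as normal organization. However, sections cut the junctional mesh edge-on, so broken and continuous networks can give the same dots and arcs. Judge continuity from the tubule surface.

1. Tease apart fresh, decapsulated testis in PBS and digest with 1 mg/ml collagenase for 5 minutes at room temperature, to clear interstitial cells.
2. Wash, then fix the tubules whole, to retain the mesh, in 1% paraformaldehyde in PBS with 2 mM CaCl₂ for 5 hours at 4°C.
3. Wash, permeabilize, block and stain for ZO1 to reveal cell borders.
4. Mount the tubules and project confocal stacks of the near wall only, because the far wall could fill gaps.
5. Compare connected outlines with fragments in several regions per rat, because junctions change with stage.

These conditions come from mice, so first confirm that vehicle rats processed alongside show a connected mesh. Sensitivity to mild injury is unknown, and sealing requires a separate tracer test.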